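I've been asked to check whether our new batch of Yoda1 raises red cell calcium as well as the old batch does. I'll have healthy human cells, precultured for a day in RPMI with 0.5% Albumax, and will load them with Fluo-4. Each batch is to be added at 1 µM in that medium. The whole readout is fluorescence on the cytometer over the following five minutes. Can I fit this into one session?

I should run the five-minute recordings as planned, in a single session. Yoda1 raises red cell calcium within minutes in this medium, so the window covers the response I need.

The medium would change my schedule if I were measuring water loss. In RPMI/Albumax, 1 µM Yoda1 takes some 6 hours to dehydrate precultured cells detectably, and an early fragility curve could make a good batch look inactive. That job would need 6- and 24-hour samples. Mine ends at the calcium signal, and I won't be making any claim about hydration.

I'll load one cell preparation, divide it, and record a baseline for each tube before adding old Yoda1, new Yoda1 or DMSO. Solvent concentration, cell density, temperature and instrument settings will be the same throughout. Alternating the order across replicates will keep time since dye loading from favouring either batch.

I'll book one slot and judge the new batch by its rise over baseline, compared with the old batch and vehicle.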